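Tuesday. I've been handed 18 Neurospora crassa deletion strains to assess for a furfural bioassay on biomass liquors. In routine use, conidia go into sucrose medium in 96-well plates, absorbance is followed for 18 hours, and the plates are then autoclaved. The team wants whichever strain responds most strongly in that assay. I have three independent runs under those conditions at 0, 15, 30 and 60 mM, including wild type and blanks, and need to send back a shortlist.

Do I need anything beyond these curves? Optical density can mislead when the question is whether a gene contributes to furfural tolerance at all, because a deletion may look normal in wells and still extend poorly over days on agar. If I were hunting tolerance genes, I would plate everything before eliminating anything.

Here the cultures spend their entire 18-hour working life submerged in a microplate. Early liquid growth is the very property being selected, and my data measure it under the conditions of use. A defect confined to agar would contribute no signal to this bioassay. I'll rank from the reader data.

I'll subtract matched blanks and starting absorbance, then calculate inhibition at each dose as 1 − treated/untreated absorbance at 18 hours. Lag delay gets its own column, as treated minus untreated time to detectable growth. The wild-type replicates will tell me how large a difference is just noise. Strains with strong, repeatable dose responses and dependable untreated growth go on the shortlist, which I can send today.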